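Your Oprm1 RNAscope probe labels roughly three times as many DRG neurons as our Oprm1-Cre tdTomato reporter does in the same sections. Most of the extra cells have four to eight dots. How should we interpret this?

Most likely the extra neurons express Oprm1 at low levels and the reporter misses them. RNAscope detects single transcripts, whereas the reporter needs enough Cre to recombine. Four to eight dots is credible over a clean background, but threefold is a large gap, so I would check these possibilities before quoting it.

1. The reporter may be undercounting. Plot the fraction of neurons that are tdTomato-positive against dot count. A steady rise supports a recombination threshold, while many heavily dotted cells without tdTomato suggest mosaic recombination or poor detection. If your knock-in disrupts Oprm1, include a wild type, since your counts may underestimate normal expression.

2. The cutoff may be too permissive. Run dapB on an adjacent section with identical settings, and set the threshold above the 95th to 99th percentile of its neuronal counts. Use dots per area, because large neurons collect more background.

3. Pretreatment may have erased some tdTomato signal. Retrieval and protease both reduce fluorescence, so compare with an untreated section. If that has more red neurons, add anti-RFP after the hybridization or use a tdTomato probe.

4. Some dots may be lipofuscin or belong to overlapping cells. Lipofuscin appears in several channels and without probe. Score only neurons with a visible nucleus, in thin optical sections.

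The quickest start is three adjacent sections, one each for Oprm1, dapB and no pretreatment, from three mice. If doubt remains, use a second probe against a separate region of the transcript, or knockout tissue whose deletion covers the probe target.

If the signal holds up, report low and high expressers separately, show how the percentage changes at cutoffs of five and ten dots, and describe the line as labeling a subset of Oprm1 neurons. Claiming functional receptor in the extra cells would take further evidence, such as DAMGO inhibition of calcium currents.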